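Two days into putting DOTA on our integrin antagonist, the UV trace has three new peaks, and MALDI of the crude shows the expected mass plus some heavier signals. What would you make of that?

You have made the conjugate, and I suspect the heavier species are overreaction products. Some may be recoverable, so identify them before you quench.

MALDI intensities won't tell you proportions, so run LC-MS, or collect and spot each UV peak. One may simply be nitrophenol if you used that ester. Then compare the masses with your product:

1. Steps of 121, if you used the p-nitrophenyl ester, mean one to three extra nitrophenyl groups on the chelator. Once the amine is consumed, heat the still basic mixture at 70 °C for about 3 hours to convert them into product. Check on an aliquot that your ligand tolerates this.
2. Steps of your ligand's mass minus 18 mean several ligands on one DOTA, usually eluting later. These aren't recoverable. Next time, add the ligand slowly to 2 to 3 equivalents of fresh active ester, check hourly and quench promptly.
3. Steps of 386 mean extra DOTA, particularly if the ligand has another amine or a phenol. Try an aliquot at pH 9 to 10 for an hour, which should cleave phenyl esters but leave amides. Extra amides call for less reagent or protection of that site.
4. Gains of 22 or 38 within the product peak are usually harmless sodium or potassium adducts. Separate peaks at +53 or +62 suggest iron or zinc complexes, so switch to plasticware and ultrapure water.

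Then dilute with 0.1% aqueous TFA and freeze it until you can purify. If the product resolves, purify this batch on C18 with a shallow gradient. Should a shorter reaction still give mixtures, use DOTA tris-tert-butyl ester and deprotect with TFA, preactivating it separately if your antagonist has a free acid.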